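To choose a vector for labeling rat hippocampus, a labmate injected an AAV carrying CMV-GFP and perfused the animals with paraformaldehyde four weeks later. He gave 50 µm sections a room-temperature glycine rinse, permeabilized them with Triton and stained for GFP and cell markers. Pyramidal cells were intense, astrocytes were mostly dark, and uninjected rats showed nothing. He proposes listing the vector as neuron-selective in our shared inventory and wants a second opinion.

The vector may favor neurons, but this stain cannot establish that. After aldehyde fixation, anti-GFP can label neurons strongly while missing astrocytes that also make the protein. The likely cause is epitope masking, which hides dim cells with fine processes first. His uninjected rats test only for false positives, and he cannot assume that Triton or unheated glycine restores detection. **The missing control is a heat-retrieved section beside an unheated neighbor.**

1. Sort adjacent sections from each rat into two sets, matching distance from the injection. Put uninjected tissue in both.
2. Wash, then hold one set at **80°C for 15 minutes in 0.1 M Tris, pH 8.0, containing 50 mM glycine**. Cool and rinse in 0.1 M phosphate buffer.
3. Block everything for 12 hours at 4°C in phosphate buffer with 10% horse serum and 0.4% Triton X-100.
4. Add rabbit anti-GFP and either mouse anti-NeuN or mouse anti-GFAP, initially at 1:1,000 in blocking solution, for 12 hours at 4°C. The antibody is needed because heat may dim native GFP.
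5. Wash, incubate overnight at 4°C in fluorescent secondaries at 1:1,000, wash and mount.
6. Use one set of confocal settings, sensitive enough for faint astrocytes. Derive thresholds from uninjected tissue given the matching treatment, and confirm that structure and markers are intact.
7. In each region, divide double-positive cells by all cells carrying that marker. Add SOX9 or S100β if he scores overlying cortex, where GFAP misses many astrocytes.

A higher astrocyte fraction after heating, with controls still blank, means he should assess selectivity using retrieved sections. If nothing is gained, he can drop the step. The method rests on limited, qualitative evidence from transgenic mice, so its benefit in injected rats is uncertain. The inventory entry should wait for his paired counts.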